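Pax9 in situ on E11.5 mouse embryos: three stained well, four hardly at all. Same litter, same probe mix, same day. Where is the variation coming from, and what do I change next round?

With the litter and probe mix shared, the likeliest cause is uneven permeabilization. E11.5 embryos are big enough that small differences in proteinase K exposure or mixing decide whether the probe reaches the mesenchyme.

Look first at whether the weak four shared a tube, were dissected last or were larger. Then bisect one strong and one weak embryo and compare the facial mesenchyme, pharyngeal pouches and sclerotome. These are the causes I'd consider, in order:

- Digestion was uneven. Intact embryos with only superficial signal suggest too little, while fragile, ragged ones suggest too much. Start with 10 µg/mL proteinase K for 20 to 30 minutes at room temperature, with gentle rocking, then stop and postfix them all together.
- The embryos were crowded or poorly mixed. Suspect this if staining is patchy or tracks with the tube. Use two or three embryos per 2 mL tube, with at least 1 mL of probe solution, and keep them moving and submerged.
- Fixation varied. Embryos left waiting during dissection can lose RNA and look weak throughout. Dissect in ice-cold PBS, remove all membranes, and put each straight into plenty of fresh 4% PFA overnight at 4°C.
- The stages differed. Littermates can be half a day apart, so count tail somites. Pax9 is expressed throughout this window, so stage would mainly affect penetration and pattern.

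If this litter came from a mutant cross, genotype it before changing anything, since the difference could be real.

Next round, I'd bisect the embryos sagittally after fixation, which improves access and gives you matched halves. Use a few pairs to compare 15 and 30 minutes of digestion, and develop everything for the same time. If you keep any whole, puncture the hindbrain and forebrain to reduce trapped background. Should the variation persist, switch to cryosections, which remove the penetration problem and let you compare several embryos on one slide.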